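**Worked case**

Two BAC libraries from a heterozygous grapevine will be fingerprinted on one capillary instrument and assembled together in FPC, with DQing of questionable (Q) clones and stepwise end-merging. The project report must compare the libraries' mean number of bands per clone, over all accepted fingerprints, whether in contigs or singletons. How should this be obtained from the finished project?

This map is assembled and corrected on the same evidence, an arrangement that lets errors pass unchallenged. Similarly, blots and sequencing can both approve a mouse gene replacement that hides a duplication, because both read only local structure. In FPC, false joins from the initial build can survive the DQer and a rebuild at 1e-60. A Q fraction of about 20% or more may flag them, although laboratories' results vary, and anyone relying on the joins should check with independent anchors.

To mislead, however, a false join must enter the calculation. Bands are counted before assembly, and every accepted clone is included wherever it lands. Splitting every chimera would leave both means unchanged.

Export each clone's band count, group the clones by library, and report each mean with its standard deviation and the number of clones.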